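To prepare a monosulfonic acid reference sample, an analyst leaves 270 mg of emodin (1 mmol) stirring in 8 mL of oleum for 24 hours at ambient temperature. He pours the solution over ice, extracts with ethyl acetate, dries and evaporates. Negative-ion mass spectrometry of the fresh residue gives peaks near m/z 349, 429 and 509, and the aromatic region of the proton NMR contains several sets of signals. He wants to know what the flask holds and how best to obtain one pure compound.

Start with how the signals arise. Emodin has four aromatic protons, and each sulfonation replaces one while adding 80 mass units. The three ions therefore correspond to mono-, di- and trisulfonated emodin, with three, two and one aromatic protons.

Next, convert signals to composition. A resolved peak representing nᵢ protons has area Iᵢ = k × nᵢ × Nᵢ, where Nᵢ is the amount present and k is common to a fully relaxed spectrum. Dividing by nᵢ and normalizing cancels k:

xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ)

Now ask whether these fractions are constant. In oleum, sulfur trioxide is abundant and water is scarce, which pushes a reversible reaction toward sulfonation. Quenching removes that push, and groups can leave, probably through acid-catalyzed hydrolysis:

ArSO₃H + H₂O → ArH + H₂SO₄

Each fraction therefore belongs to a particular time.

The decisive question is where the loss ends. Ranking sites by crowding and activation tempts one to predict that a single labile group departs and a disulfonic acid remains. But a ranking gives only an order. In practice, emodin's di- and trisulfonic acids both vanish in about three hours without heat, converging on one stable monosulfonic acid. All three ions thus represent potential product, and immediate separation would sacrifice some of it.

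The procedure follows from this.

1. Label the first spectrum with the time elapsed since the quench.
2. Stir the complete residue in acetonitrile/hexane at room temperature, without prior neutralization or rigorous drying, because the proposed reaction needs acid and water.
3. Measure again after one and three hours. Include both liquid phases and any solid, since redistribution also changes integrals.
4. Because a fraction can rise merely through loss of other species, calculate amounts from an internal standard s, using Nᵢ = Nₛ(Iᵢ/nᵢ)/(Iₛ/nₛ). Confirm that the mono compound increases and that emodin is not re-forming.
5. When no polysulfonated signals remain, elute from silica with 10:1 ethyl acetate/ethanol.
6. Verify three aromatic protons and [M−H]⁻ at m/z 349.00, then determine the substitution site by two-dimensional NMR.

This endpoint is known only for emodin, and the effects of acid, water and solvent have not been disentangled. Any other substrate needs its own time course.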